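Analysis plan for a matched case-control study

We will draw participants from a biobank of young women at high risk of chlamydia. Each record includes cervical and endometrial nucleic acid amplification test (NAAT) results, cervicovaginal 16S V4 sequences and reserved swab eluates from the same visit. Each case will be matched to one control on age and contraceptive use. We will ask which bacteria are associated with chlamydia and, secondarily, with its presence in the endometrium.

Control eligibility will be settled before matching. A negative NAAT alone is insufficient, because in high-risk women tested with Aptima Combo 2, sequencing can detect chlamydial DNA that the assay missed. Although the documented cases are few, one mislabeled control compromises a whole pair, so we will not discard these reads as cross-talk.

After excluding equivocal NAAT results, we will assign variants with RDP trainset 18 and select every NAAT-negative woman with Chlamydia trachomatis reads. DNA from her reserved cervical or endometrial eluates will undergo triplicate chlamydial 16S rDNA qPCR. These specimens never enter the sequencing pool, so they provide independent confirmation. Positivity will denote chlamydial DNA, without implying active infection.

NAAT-positive women will remain cases regardless of read count. Unconfirmed women will retain their negative status and carry a discrepancy flag. Endometrial status will be assigned separately, with unresolved women omitted only from the upper-tract analysis.

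Confirmed women will leave the control pool and enter the case pool, and pairs will then be drawn from the corrected lists.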